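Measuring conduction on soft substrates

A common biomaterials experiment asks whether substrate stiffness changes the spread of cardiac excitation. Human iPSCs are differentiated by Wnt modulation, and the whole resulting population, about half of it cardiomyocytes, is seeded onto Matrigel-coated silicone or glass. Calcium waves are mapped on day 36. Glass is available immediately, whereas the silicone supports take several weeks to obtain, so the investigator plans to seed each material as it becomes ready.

All supports should be in hand before differentiation begins. The capacity of unpurified cardiomyocytes to reassemble into a continuous conducting layer can decline sharply near day 20. If glass is seeded on day 16 and silicone on day 25, fragmented waves on silicone may be blamed on stiffness when they reflect the age at dissociation. Mapping both on day 36 does not remove this confounding, and neither does matching cardiomyocyte content.

The sound design seeds every material on a single day between days 12 and 18, after coordinated beating appears. The cells then complete their ageing on the test surface. At least 10 days must pass before mapping, since conduction takes about a week to return. Seeding on day 16 gives 20 days here.

Each sheet is paced at 60 and 100 bpm, as faster pacing can expose hidden defects. Wavefront continuity, velocity and maximum capture rate are compared with those of undissociated cultures of equal age.

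The boundary is approximate and has been examined in few lines. A pilot on glass, seeded on days 14, 18 and 24 and mapped together, checks it locally.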